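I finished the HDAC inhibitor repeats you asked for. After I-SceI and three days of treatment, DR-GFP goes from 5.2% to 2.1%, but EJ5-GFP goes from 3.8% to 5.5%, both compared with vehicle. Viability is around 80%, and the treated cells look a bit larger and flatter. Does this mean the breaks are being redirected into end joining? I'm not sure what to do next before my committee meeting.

Not necessarily. My best bet is a cell cycle effect, since larger, flatter cells suggest arrest, and HDAC inhibitors commonly induce p21 and deplete S phase. That would lower HR while leaving end joining available, even at 80% viability. They also reduce RAD51 and BRCA1 expression, and can boost I-SceI or reporter expression, which could explain the EJ5 rise.

Before the meeting, I'd prioritize EdU and DNA content profiles at 24, 48 and 72 hours. From parallel wells, blot for RAD51, BRCA1, p21 and I-SceI (usually HA-tagged). Give both lines drug or vehicle for three days without I-SceI, because any added green background would inflate EJ5 and understate the HR drop. If it rises appreciably, call those numbers confounded and remeasure with pre-cut, non-replicating reporter plasmids, normalized to intact versions. Also treat cells that have already completed repair, since more green only there indicates an expression artifact.

Then repeat the reporters with a lower dose or 24-hour pulse that preserves cycling, including an mCherry transfection control. If you can't avoid arrest, count RAD51 foci in EdU-positive cells about four hours after irradiation. Showing redirection would take both outcomes measured at one break, for example by sequencing a Cas9 site with a donor.

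For your committee, show the individual repeats and say that DR-GFP falls about 60% and EJ5-GFP rises about 45%, with cell cycle, background and expression controls next. That is a solid result to bring.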